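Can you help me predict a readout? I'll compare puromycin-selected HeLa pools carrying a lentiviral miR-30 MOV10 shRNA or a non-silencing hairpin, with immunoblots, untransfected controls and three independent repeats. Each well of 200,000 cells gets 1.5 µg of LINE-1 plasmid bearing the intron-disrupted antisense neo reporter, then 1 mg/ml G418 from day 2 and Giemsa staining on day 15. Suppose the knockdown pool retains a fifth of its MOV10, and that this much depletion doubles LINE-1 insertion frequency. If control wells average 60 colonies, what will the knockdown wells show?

Expect about 120 colonies per knockdown well, roughly twice the control count.

The neo gene only works after the LINE-1 RNA has been transcribed, spliced, reverse transcribed and integrated, so each G418-resistant colony traces back to a cell that completed an insertion. Sixty colonies from 200,000 plated cells is about 0.03%. With events this rare, doubling the frequency almost always adds new resistant cells, with very few second insertions wasted on cells that already have one. Around 120 colonies are also still countable in a six-well dish, so merging should cost you little. The hairpin vector's puromycin marker gives no protection against G418, and 13 days at 1 mg/ml should clear the untransfected wells of both pools.

Could the hairpin shift the count by silencing something besides MOV10? It would have to repress a gene that appreciably affects retrotransposition, transfection or colony growth, and do so strongly enough to rival a twofold effect. Most seed-mediated repression is modest, and nothing here points to such a target. General effects of transduction, hairpin expression and puromycin selection are shared by the non-silencing pool. MOV10 is also an established LINE-1 restriction factor, and you have taken its depletion to double insertions, so off-target silencing gives no reason to change the prediction.

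Individual wells will scatter. Counting noise alone gives a standard deviation of roughly 8 colonies around 60 and 11 around 120, and transfection differences will add to that. Across three repeats, you should see a clear increase of about twofold, alongside a MOV10 band at about 20% of control intensity.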